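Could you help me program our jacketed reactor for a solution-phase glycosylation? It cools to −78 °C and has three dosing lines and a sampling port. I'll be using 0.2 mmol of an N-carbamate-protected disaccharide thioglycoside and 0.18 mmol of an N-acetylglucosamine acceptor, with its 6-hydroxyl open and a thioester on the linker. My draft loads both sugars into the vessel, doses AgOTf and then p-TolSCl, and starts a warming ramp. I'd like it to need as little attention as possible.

Loading both sugars up front is the natural way to simplify a program, but these partners give little product when the promoter reaches them together. Put the acceptor on your third line and dose it after the donor has been activated. That order gives about 70%.

Charge the vessel with donor, dry dichloromethane (2 mL) and freshly activated 4 Å sieves (100 mg). Program 30 minutes of stirring at room temperature, then cooling to −78 °C.

Have line one dispense AgOTf (0.6 mmol in 0.5 mL of 1:1 ether/dichloromethane) clear of the wall. After a five-minute hold, deliver p-TolSCl (0.2 mmol) through line two, or by microsyringe if the pump cannot meter so little.

Next, insert a pause that you must release yourself. Sample for TLC and continue only when the donor is absent, which normally takes under ten minutes.

Line three then feeds the acceptor slowly in dichloromethane (0.5 mL), followed by a one-hour ramp to −20 °C. When a sample shows the acceptor is finished, add diisopropylethylamine (100 µL) and drain through Celite.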